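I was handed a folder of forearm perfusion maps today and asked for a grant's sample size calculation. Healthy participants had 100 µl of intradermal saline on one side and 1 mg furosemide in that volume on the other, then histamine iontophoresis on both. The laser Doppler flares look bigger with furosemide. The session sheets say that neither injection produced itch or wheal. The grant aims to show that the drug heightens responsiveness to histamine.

Which effect am I powering for? The gap between arms is tempting, but it includes whatever furosemide does unaided. Those session sheets cannot exclude a flare that only the imager would see. I should allow about 3 cm² for saline and a further 3–4 cm² for the drug. If I use the raw gap, I may size the whole grant to detect that background.

So I need pilot data on four conditions in the same people, with each solution given with and without histamine and scanned at identical delays. I will define flare as the connected area above the pre-injection mean plus two standard deviations.

For each person, I then take the drug-minus-saline gap with histamine and remove the gap without it. If those values have standard deviation s, and δ is the smallest worthwhile interaction, I need approximately 8(s/δ)² participants for 80% power at two-sided 5% significance, plus a few if that number is small.

I must mention that overlapping areas needn't add neatly. The literature is thin and mixed too, so our pilot has to confirm the background.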